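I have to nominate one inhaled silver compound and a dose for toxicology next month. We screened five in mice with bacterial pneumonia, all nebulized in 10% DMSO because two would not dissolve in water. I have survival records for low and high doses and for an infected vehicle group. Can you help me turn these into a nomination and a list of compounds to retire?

Retire nothing yet. DMSO may erase high-dose protection from soluble silver compounds, so your screen could hide the best nominee. Your vehicle group cannot detect that, and the evidence is too limited to provide a numerical correction.

Retest the three soluble compounds in water at both doses, alongside bridging arms in 10% DMSO and an infected sham per vehicle. Fund the high-dose bridges first. Compare each compound's survival gain over its matching sham between vehicles, with confidence intervals. If the gains differ, shortlist within each vehicle and nominate a compound, dose and formulation together.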